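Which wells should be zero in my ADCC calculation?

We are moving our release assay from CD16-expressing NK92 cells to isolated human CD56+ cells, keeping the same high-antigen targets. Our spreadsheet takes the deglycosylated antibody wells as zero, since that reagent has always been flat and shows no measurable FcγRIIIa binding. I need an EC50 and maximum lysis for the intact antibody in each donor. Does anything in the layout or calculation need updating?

Make effectors plus targets without antibody your zero, and give the deglycosylated reagent a full titration of its own. Primary cells can respond to far less antibody than NK92 cells, so an apparently dead reagent may kill. Its curve can sit roughly 200-fold to the right and reach about 40% of the parent's lysis by 1 µg/ml. Your spreadsheet would discard that much real activity.

Rest the CD56+ cells overnight, then use about five per target for three hours. Run both antibodies in tenfold steps from 0.0001 to 1,000 ng/ml for every donor. Calculate specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release), and subtract the no-antibody lysis from both series.

Fit four-parameter logistic curves, checking that the parent has both plateaus and the control returns to baseline at low doses. If the control is still rising at the top, report its top-dose lysis and the concentration shift at equal lysis. The evidence for these sizes is narrow, so let your own donors show at which doses the reagent is silent.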